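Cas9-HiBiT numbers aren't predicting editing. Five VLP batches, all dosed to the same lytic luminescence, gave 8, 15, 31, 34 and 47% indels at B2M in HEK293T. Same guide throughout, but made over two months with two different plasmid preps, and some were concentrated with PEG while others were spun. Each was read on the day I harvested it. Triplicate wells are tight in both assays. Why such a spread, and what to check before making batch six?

My first suspect is that the doses weren't really equal. Raw luminescence from different days shifts with reagent age, temperature and timing, and tight triplicates won't reveal that. Thaw an aliquot of all five and read them on one plate at two or three dilutions. If the recalculated doses track editing, you have your answer, and need a frozen reference on every future plate.

Next is the concentration method. PEG can bring down free Cas9 and debris that count as dose, while hard pelleting can damage particles. Sort your five results by method, then compare signal with and without detergent. A high reading without it means exposed Cas9, which spinning through 20% sucrose should reduce.

Third is the plasmid prep, since HiBiT counts Cas9 whether or not it has guide or sits in a fusogenic particle. If the results sort by prep, check plasmid concentration and integrity, then compare guide by RT-qPCR and VSV-G by blot, relative to Cas9.

Also retest all five on one plate of cells at three doses, in case recipient cell condition contributed. For batch six, use one verified plasmid set, low-passage producers and one concentration method, and freeze single-use aliquots. If the cause is still unclear, split that harvest between PEG and spinning, and dose by editing titration until HiBiT proves predictive.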